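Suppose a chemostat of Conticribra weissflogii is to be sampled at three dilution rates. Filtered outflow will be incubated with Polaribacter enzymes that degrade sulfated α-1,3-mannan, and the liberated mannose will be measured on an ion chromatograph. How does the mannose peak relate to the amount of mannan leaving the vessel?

Above background, the peak is S = k × f × C, where C is mannan concentration, f is the fraction converted and k is the detector response. Conversion needs PbSulf2 as well as PbSulf1-GH195 and PbGH92_1, since those two release mostly mannose-6-sulfate.

Reading C straight from S assumes that f matches the standards. Yet informal experience suggests that these enzymes can be inactive on this diatom's unpurified medium, so S can vanish with mannan present. Inhibitory glycans might lower f, or C might just be too small.

Anion exchange addresses both terms. Wash through 1.2 M NaCl to remove other anionic glycans, collect at 1.35–2.5 M, and desalt into a small volume. About a fifth is lost, so enrichment is E ≈ 0.8 × starting volume / final volume.

Now add equal spikes of pure mannan, near your target level, to sample and buffer. Run unspiked and heat-inactivated controls too. Then

R = gain in sample / gain in buffer = f(sample) / f(buffer).

A mannan dilution series gives the detection limit L, or L/E in the outflow. If R is near one and L/E is low enough, report a missing peak as "not detected", with that limit. Otherwise call it inconclusive, enrich further and repeat.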